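A solid that is only meant to hold things can also bind them, through many weak contacts. Take beads carrying DNA designed to capture lead. In dilute buffer they retain several metals whatever the sequence, because the support and DNA backbone offer so many sites. You credit the designed molecule with what its surroundings did. Now try an imaging problem.

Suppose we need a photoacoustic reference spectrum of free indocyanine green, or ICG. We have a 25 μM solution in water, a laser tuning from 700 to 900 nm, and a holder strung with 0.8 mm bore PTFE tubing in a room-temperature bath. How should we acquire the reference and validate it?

Again, a little solute meets a lot of surface, so whatever sticks can weigh heavily in the measurement. For beads, read tube wall; for lead, read ICG. The beads can't tell you the optical consequence, so I will. ICG adsorbs to PTFE and probably aggregates there. Its peak moves from 780 to about 800 nm and its two bands become more alike in height, misrepresenting free dye.

So scan copper and nickel sulfate alongside it in identical tubes. Calibrate on copper, and confirm that nickel matches its cuvette spectrum. Then inspect the cross-sections. If the sulfates are discs and the shifted dye is a ring, reject that curve. Try another tube material, requiring a filled image and agreement with the cuvette.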